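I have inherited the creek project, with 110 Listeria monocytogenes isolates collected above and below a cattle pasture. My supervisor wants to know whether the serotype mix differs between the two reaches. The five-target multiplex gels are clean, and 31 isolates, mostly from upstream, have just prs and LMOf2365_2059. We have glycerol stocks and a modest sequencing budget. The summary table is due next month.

My comparison hinges on those 31, and their bands do not establish that they are 1/2b. Serotype 4b strains of sequence type (ST) 782 lack LMOf2365_1900 and look identical on a gel. So do certain 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both live in surface water, so an apparent upstream excess of 1/2b could be hidden 4b or 1/2a. Rerunning the reactions would tell me nothing, since the bands faithfully report the genes.

I will keep separate columns for PCR profile, final serotype and supporting method. The budget goes to sequencing the 31 and clustering them with references of known serotype by core-genome multilocus sequence typing, ignoring the software's PCR-serogroup call. Clustering with 1/2a references in lineage II means 1/2a. Lineage I contains both true 1/2b and ST782, so there I must identify the clone too.

No general error rate is known. For each reach, I will divide the number reassigned by the number of these isolates checked. Any I cannot check will remain "PCR profile IIb, serotype unconfirmed."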